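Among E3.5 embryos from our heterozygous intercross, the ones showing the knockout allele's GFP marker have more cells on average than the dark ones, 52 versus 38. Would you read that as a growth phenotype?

Not yet. My first reading would be that more advanced embryos are more likely to show GFP. If the marker is still coming on around E3.5, slower carriers get scored as dark, which produces this difference without any effect on growth. Check when the embryo starts strongly transcribing the targeted gene, since even a marker with its own PGK promoter can stay dim until then. Going from 38 to 52 cells is about half a doubling, or roughly five to six hours, well within the spread of a normal litter.

The groups also aren't genotypes. Green should include both heterozygotes and nulls, and dark may include carriers as well as wild types. Check whether substantially more than the expected quarter are dark, which would suggest missed carriers.

I would image each embryo, count DAPI-stained nuclei blind, then genotype it by PCR for both alleles. Compare the three genotypes within litters, starting with five or six litters and about 50 embryos. Culturing some dark embryos overnight is a quicker check, since any that turn green were misclassified.

If the difference disappears by genotype, it came from the scoring. If it persists, follow it up with time-lapse imaging and CDX2 and SOX2 staining to see when it arises and in which lineage.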